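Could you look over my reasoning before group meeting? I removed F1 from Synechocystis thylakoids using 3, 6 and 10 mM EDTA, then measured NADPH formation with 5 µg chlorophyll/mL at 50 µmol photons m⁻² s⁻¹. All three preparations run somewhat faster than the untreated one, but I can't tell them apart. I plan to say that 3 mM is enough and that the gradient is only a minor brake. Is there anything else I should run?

Hold both claims until you have repeated the assay with the antennae put back. EDTA pulls off phycobilisomes while it removes F1. At your light level, stronger treatment eases backpressure but also costs photons, so different doses can look identical. The brake you call minor could be halving your rate.

Wash your samples into buffer with 10 mM MgCl₂. To each milliliter at your usual chlorophyll concentration, add purified phycobilisomes carrying roughly 18 µg phycocyanin and 9 µg allophycocyanin. Include the untreated sample. Allow 20 minutes of dark binding at room temperature, pellet, resuspend and measure again. Keep increasing the phycobilisomes until you see no further benefit.

Alongside these, run the replenished untreated membranes with 2 mM ADP, both with and without 5 µM FCCP. I would expect your replenished 10 mM sample to come close to the FCCP value, around twice the baseline. Whether 3 mM can do the same is unsettled, and this will tell you. Finally, blot for F1 and phycobiliproteins, since your chlorophyll readings cannot reveal missing antennae.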